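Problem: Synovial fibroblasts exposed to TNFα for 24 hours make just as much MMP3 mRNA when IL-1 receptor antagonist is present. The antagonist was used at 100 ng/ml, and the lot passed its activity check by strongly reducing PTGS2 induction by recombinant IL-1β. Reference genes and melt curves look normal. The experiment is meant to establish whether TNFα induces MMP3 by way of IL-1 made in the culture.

Possible cause: MMP3 may need much less IL-1 than PTGS2 does. If a gene saturates at one hundredth of the ligand present, removing 90% of the activity leaves it untouched. The PTGS2 check therefore cannot validate this negative result, and the relative sensitivities must be measured in your cells.

Remedy: Dilute IL-1β serially and assay both genes at 24 hours until MMP3 reaches baseline, going below 1 pg/ml if necessary. Estimate effective ligand as L/(1 + B/K), where L is ligand concentration, B is antagonist concentration and K is the antagonist's dissociation constant. Aim for the foot of the MMP3 curve.

Most importantly, titrate the antagonist until MMP3 itself stays near baseline, without toxicity, against a fully inducing IL-1β dose that covers likely endogenous exposure. Then rerun vehicle, TNFα and IL-1β with and without antagonist.

If that control succeeds and TNFα still induces MMP3 fully, receptor independence is supported. If it fails, report that an IL-1 contribution cannot be excluded. Cross-check by IL-1 knockdown, measuring protein in lysate and medium, because partial depletion can also leave MMP3 saturated.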